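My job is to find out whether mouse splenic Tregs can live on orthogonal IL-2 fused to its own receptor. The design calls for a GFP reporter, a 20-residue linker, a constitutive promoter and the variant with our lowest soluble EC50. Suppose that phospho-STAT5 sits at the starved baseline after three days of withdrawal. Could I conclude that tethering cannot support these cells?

That would assume that I had tested the best candidate. But its credentials come from meeting receptors already waiting at the surface, and here the two partners are together from synthesis onward.

A lasting signal needs receptors that remain available as well as occupied. A tight binder that is always present probably sends its receptor for degradation almost immediately. That mechanism is unproven, so I shouldn't lean on it too hard.

Still, my low-EC50 variant is just such a binder, and in these cells a potent fusion can look starved while a much weaker one sustains growth. I could conclude only that this ligand fails on this linker. Anything broader might discard a sound approach.

Since the soluble ranking can reverse on tethering, I need variants that look too feeble to dose. Weaker won't necessarily be better, so I'll build a series, each on CD25-derived and glycine-serine linkers of 15–26 residues. I'll add a phospho-STAT5 reading 15–18 hours after transduction, with fed and starved controls. Then I'll rank by the GFP-positive fraction on day five divided by that on day one, and confirm with Bcl-2 and dye dilution.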